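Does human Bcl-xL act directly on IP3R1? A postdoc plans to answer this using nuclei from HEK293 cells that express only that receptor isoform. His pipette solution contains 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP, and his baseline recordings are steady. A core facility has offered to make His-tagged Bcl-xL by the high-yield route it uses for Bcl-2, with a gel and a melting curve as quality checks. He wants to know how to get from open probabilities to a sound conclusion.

Start with the measured inhibition, I = 1 − Po(protein)/Po(vehicle), where Po is the fraction of time open.

Suppose a fraction q of the protein, at total concentration C, carries its C-terminal membrane anchor. If only those molecules act, simple binding gives I = Imax × qC/(K + qC), where K is the half-effective concentration. A null result can thus mean either Imax = 0, so there is no inhibition to find, or q = 0, so the preparation cannot reveal it.

Deleting the anchor to improve yield sets q to zero. Purified Bcl-2 escapes this model because it inhibits without an anchor, but Bcl-xL seemingly does not. He should therefore request residues 1–233.

Bacterial clipping also lowers q, unnoticed by routine gels or N-terminal tags. It follows that he needs intact mass or isoelectric focusing.

Melting temperature appears nowhere in the equation, and anchorless Bcl-xL is actually more heat-stable. Activity needs its own test, so he should titrate 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM Bim, expecting release to halve at tens of nanomolar.

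Finally, he measures I at 0.1, 0.3 and 1 µM. Since the anchor requirement rests on few recordings, he includes the truncation, with anchorless Bcl-2 as a positive control.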